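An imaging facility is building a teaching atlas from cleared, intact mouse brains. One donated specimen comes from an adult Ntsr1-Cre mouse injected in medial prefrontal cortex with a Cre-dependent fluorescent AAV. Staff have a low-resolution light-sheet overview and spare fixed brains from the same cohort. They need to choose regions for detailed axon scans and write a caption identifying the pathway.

Fluorescent axons come from infected cells expressing Cre, and which cells express it depends on cortical area. The line's layer 6 reputation therefore cannot supply the caption. Prefrontal reports conflict, describing either sparse layer 5a cells densely innervating accumbens (GN220) or predominantly layer 6 corticothalamic cells (a line listed as GN209). Founder line remains an untested explanation. It follows that staff should confirm the line, immunolabel the reporter and scan both accumbens and thalamus. They should also counterstain sections from the spare brains: FoxP2 marks layer 6, and layer 5a separates the calbindin and Ctip2 bands.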